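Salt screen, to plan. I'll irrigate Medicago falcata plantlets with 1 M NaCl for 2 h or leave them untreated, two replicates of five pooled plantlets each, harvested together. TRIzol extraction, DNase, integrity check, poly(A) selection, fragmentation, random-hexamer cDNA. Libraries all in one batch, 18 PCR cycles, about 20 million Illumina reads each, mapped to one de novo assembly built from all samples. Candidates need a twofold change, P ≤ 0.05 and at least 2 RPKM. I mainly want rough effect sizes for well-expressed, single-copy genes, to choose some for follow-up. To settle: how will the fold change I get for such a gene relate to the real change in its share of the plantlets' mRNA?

A gene's read count is approximately its share of the mRNA, multiplied by sequencing depth and by an efficiency reflecting its length, base composition, priming and mappability. Dividing the treated value by the control value cancels any efficiency that is the same in both.

Amplification is the first possible exception. Eighteen PCR cycles can favour some fragments considerably, but the same sequences are favoured in every library of a single batch. A false twofold change would require a gene's amplification efficiency to differ between conditions by about 4% per cycle across all its fragments, which is unlikely with matched preparation and adequate input. Pooled plantlets should supply ample RNA.

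Mapping is the second. M. falcata is highly heterozygous, so a de novo assembly may split alleles or isoforms among contigs. The shared reference treats both conditions alike, however, and summing contigs by gene handles most of this. The larger ambiguities concern gene families, which are not the targets here.

Normalisation is the third. A shock of 1 M NaCl may induce some transcripts strongly enough to dilute the others. If these took an extra 20% of the pool, an otherwise unchanged gene would fall to 0.8 of its control value. That is a real change in share, which is the quantity requested, and scaling by total mapped reads reports it correctly.

The measured fold change should therefore approximate the real change in mRNA share, with no substantial systematic inflation or compression. A 1.5 kb transcript at 50 RPKM yields roughly 1,500 reads, giving about 3% counting noise, so variation between pools will dominate. As a rough guide, a true fourfold change might read as threefold to fivefold. Genes that barely pass the cutoffs will tend to be somewhat overestimated, and ratios from near-zero controls will be imprecise, but the plan is adequate for ranking well-expressed candidates.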